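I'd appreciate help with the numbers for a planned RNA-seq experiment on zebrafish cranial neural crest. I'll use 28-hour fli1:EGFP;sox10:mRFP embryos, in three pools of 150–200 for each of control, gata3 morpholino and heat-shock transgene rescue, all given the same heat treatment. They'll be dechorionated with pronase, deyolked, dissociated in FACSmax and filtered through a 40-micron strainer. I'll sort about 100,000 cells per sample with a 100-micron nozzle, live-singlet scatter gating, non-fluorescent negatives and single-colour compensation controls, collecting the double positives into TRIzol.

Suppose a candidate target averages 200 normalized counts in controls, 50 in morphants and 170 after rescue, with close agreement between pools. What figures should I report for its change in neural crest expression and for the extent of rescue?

Assigning these counts to neural crest depends on the double-positive gate, since fli1:EGFP also labels endothelium and sox10:mRFP also labels the ear. Those cells could slip in as doublets or through spectral spillover, but your filtering, singlet gating and single-colour compensation should keep them to a small minority, with the same gates applied to every group.

For contaminants to explain the drop, they would have to supply at least 150 of the 200 control counts. At an illustrative 3% contamination, that requires roughly 100-fold higher expression than in crest, with their contribution vanishing in morphants and returning on rescue. Nothing here suggests that, and a small constant contribution would only slightly understate the fold change. The counts can be read as neural crest expression.

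The morphant-to-control ratio is 50/200, or 0.25. Rescue gives 170/200, or 0.85 of control, and 170/50, or 3.4 times the morphant level. The share of lost expression recovered is (170 − 50)/(200 − 50), or 0.80.

Alongside the confidence intervals and adjusted P values from your replicate counts, report **a four-fold reduction in morphants (75% lower, log2 fold change −2.0) and 80% rescue of the deficit, restoring expression to 85% of control**.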